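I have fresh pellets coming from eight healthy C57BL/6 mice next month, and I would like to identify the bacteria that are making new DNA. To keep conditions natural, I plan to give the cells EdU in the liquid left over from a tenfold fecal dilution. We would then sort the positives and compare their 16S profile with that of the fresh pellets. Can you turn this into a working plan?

Change the medium first. In that liquid alone, mouse fecal bacteria show essentially no EdU labeling, and you would have nothing to sort. Combine it 1:1 with autoclaved, reduced BHI containing hemin, which brings labeling close to that in pure broth.

Stay anaerobic until fixation. Wash and resuspend the cells in reduced PBS, dilute them 1:10 into the mixture, and give them 20 µM EdU for three hours at 37°C, with no-EdU tubes in parallel. Fix everything in 40% ethanol, click with 5 µM far-red azide, wash, and stain with SYBR Green. Measure the background-corrected labeled fraction before reserving the sorter, because it varies between cohorts.

Sequence the positives, the fresh material, the whole incubated community and the sheath fluid. Expect incubated samples to have fewer taxa and a shifted composition, so a comparison with fresh pellets would confuse that shift with labeling. Some bacteria also grow without labeling, so an absent taxon may still be replicating.

Report taxa as enriched only relative to the incubated community, and describe them as replicating in this medium.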